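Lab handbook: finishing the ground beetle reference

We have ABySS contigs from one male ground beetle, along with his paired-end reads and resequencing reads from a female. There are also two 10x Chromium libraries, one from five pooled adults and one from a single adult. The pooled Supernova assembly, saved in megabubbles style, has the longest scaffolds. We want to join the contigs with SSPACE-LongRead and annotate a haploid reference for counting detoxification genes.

1. Build the guide from the single adult. Export it in pseudohap2 style and use only one of the two files. This choice matters most. Megabubbles writes both haplotypes of phased regions, and scaffolding can install them as separate loci, leaving many or most complete BUSCOs falsely duplicated despite clean contigs. Pooling probably worsens this, and re-exporting a pool is an untested remedy.

2. Check the guide, because a pseudo-haplotype can retain extra allelic copies. Look for duplicated BUSCOs, regions at half the usual read depth, and excess length.

3. Judge length against a k-mer estimate from one beetle, excluding scaffolds under 250 bp. Pooled reads violate the diploid model and can inflate the estimate. Matching flow cytometry does not validate an assembly, since that measurement includes unassembled repeats.

4. If the checks indicate allelic copies, run Purge Haplotigs and recheck before scaffolding.

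5. Run BUSCO on every input and intermediate to see where duplication enters. Copies occurring almost always in pairs suggest retained haplotypes. A scaffolder that neither imports nor repeats sequence should add none, but compare its input and output.

6. Run BUSCO on the annotation with one isoform per locus, because genome mode can understate the duplication affecting gene counts.

7. Test suspect duplicates by depth. Label each BUSCO single-copy or duplicated in the suspect assembly. Map raw reads to a nonredundant assembly and calculate each gene's mean depth there, with and without alignments of mapping quality zero. Divide the duplicated group's median by the single-copy group's. A ratio near one indicates artifacts, while a ratio near two supports real copies that should be kept. Compare the distributions with a one-sided Kolmogorov-Smirnov test.

8. Confirm that the test can detect a twofold difference. If the species is XY, X-linked genes should show half the autosomal depth in the male and equal depth in the female.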